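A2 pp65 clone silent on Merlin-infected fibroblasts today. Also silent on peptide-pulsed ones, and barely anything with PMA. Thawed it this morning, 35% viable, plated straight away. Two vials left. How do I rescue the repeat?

The thaw is almost certainly the problem. At 35% viability with barely any PMA response, the surviving cells weren't fit to respond, so today tells you nothing about Merlin. The fix is a gentler thaw and time to recover.

Thaw just one vial, carrying it on dry ice and warming it at 37°C until a sliver of ice remains. Add warm medium dropwise to 10 mL, spin at 300 g for 8 to 10 minutes, and use DNase if it clumps. Rest the cells overnight at 1 to 2 million per mL in medium with 10% serum and about 20 to 50 IU/mL IL-2. Count the next morning, because more will die overnight, and set your ratios on live cells.

If viability is around 70% or better, test a few against peptide-pulsed A2 targets, unpulsed targets and PMA plus ionomycin (PMA alone is a weak stimulus). Include healthy PBMC with PMA/ionomycin, since failure there too points to the stimulants or readout. If the clone responds, go ahead, with infections staggered so that targets are ready.

If the second vial is also poor, suspect the freeze or storage, and expand the survivors instead of assaying them. Use irradiated allogeneic PBMC with 30 ng/mL OKT3 or 1 µg/mL PHA, plus IL-2, and test at about day 12 to 14, once they have quietened. Freeze a new bank before touching the last vial, and ask whether anyone holds a different freeze.

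If any of today's cells are left, put them on feeders now. Clones often regrow from very few survivors, which could save you a vial.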